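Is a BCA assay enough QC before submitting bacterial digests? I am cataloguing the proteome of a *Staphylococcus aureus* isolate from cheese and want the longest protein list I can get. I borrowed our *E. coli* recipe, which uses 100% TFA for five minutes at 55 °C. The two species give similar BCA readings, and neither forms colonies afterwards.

No, you need to count identified peptides in your own isolate. That recipe can kill *S. aureus* and give normal protein readings while delivering only about a third of the peptides that bead-beating would.

Make bead-beating in SDS or urea your starting point. Because the loss is poorly characterised across strains, test both preparations on a single culture, three replicates apiece. Inject the same peptide mass with the same acquisition method, and switch off match-between-runs so that transferred identifications cannot hide a deficit. Return to TFA only if peptide and protein depth are similar.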